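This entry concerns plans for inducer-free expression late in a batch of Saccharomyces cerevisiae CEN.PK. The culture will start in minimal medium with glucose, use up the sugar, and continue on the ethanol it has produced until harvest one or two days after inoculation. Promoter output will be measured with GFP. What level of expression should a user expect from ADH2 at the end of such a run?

Most people would first measure ADH2 on fresh ethanol and expect similar brightness at harvest. Expect about 30-fold less, because ADH2 stays weak after the diauxic shift under these conditions.

1. **Test promoters in the production medium.** Growth on supplied ethanol can give the wrong ranking for a glucose batch.
2. **Include SSA1, HXT7 and a GFP-free strain.** The two promoters rise after the shift, and the control reveals background fluorescence.
3. **Follow GFP, glucose and ethanol through 48 hours.** The assays show which readings come after the shift.
4. **Judge at your harvest time.** SSA1 peaks near 48 hours and HXT7 near 24, but HXT7's peak is modest and need not give more protein on day one.
5. **Decide whether early expression matters.** SSA1 is partly active on glucose. Keep ADH2 if staying off then outweighs strength, or if your time course shows it to be strong.
6. **Otherwise, start with SSA1 for two days and test both alternatives for one day.** Confirm with your real gene, since titre may differ from GFP.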